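A group mistaken for an individual makes a count come out low. At overexcitable fly synapses, spontaneous signals taken for single vesicles probably come from several. Dividing a stimulated response by their size underestimates the vesicles released, even after drugs remove the giant signals. Physiologists instead lower calcium until stimuli rarely release more than one.

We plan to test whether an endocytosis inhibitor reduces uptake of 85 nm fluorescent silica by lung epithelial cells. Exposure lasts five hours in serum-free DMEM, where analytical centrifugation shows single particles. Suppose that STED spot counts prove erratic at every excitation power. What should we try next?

This assay also trusts each signal to be one unit, so merging would erase units from the tally.

| Synapse | Uptake assay |
|---|---|
| Vesicle | Particle |
| Oversized signal | Bright cluster |
| Suppressing giants | Dimming the laser |
| Changing calcium | Changing the medium |

Undercounted controls could conceal real inhibition. Without serum, silica that is single in suspension can form micrometre-sized agglomerates on membranes, saturating detectors and defeating segmentation. Weaker excitation merely hides the single particles.

Repeat both groups with 50 µg/mL silica freshly diluted into medium containing 10% fetal bovine serum, whose proteins probably reduce adhesion. Before counting, inspect exposed cells from each group for discrete spots, and lower the dose in both if either shows large clumps.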